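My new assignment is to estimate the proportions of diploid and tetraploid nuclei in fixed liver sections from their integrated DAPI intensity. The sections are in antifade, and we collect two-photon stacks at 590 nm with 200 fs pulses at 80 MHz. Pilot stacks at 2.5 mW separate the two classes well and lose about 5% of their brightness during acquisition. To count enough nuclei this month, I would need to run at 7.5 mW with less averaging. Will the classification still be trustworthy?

Each intensity is a sum of photons collected while the dye is being used up, so fading during a stack can dim later measurements and blur the ploidy classes. What matters to me is the loss accumulated in reaching the required counts.

Cubic bleaching with quadratic signal would triple that dose, turning 5% into about 14%, and I might abandon the faster plan. That is a poor default for mounted DAPI near 590 nm. Its bleaching exponent b should lie between 1 and 2, with a signal exponent s near 1.7. Frames would fade 3–9 times faster, but I would need up to 6.5 times fewer. The dose factor, 3^(b−s), is 0.5–1.4, so I will plan for about 7% loss, or 9% if saturation limits the signal gain to fivefold.

These are calculations from sparse evidence. On spare sections, I will measure signal S and fading rate k per frame at three powers, using fresh fields, and compare k/S. Then I will confirm that count-matched stacks give the same peak separation and class proportions before switching.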